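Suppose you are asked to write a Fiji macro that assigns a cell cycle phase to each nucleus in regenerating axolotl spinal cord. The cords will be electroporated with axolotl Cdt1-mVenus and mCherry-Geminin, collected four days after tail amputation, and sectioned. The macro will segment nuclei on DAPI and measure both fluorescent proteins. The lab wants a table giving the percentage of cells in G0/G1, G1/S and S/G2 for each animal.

Have the macro output "double-positive" before it assigns a phase. In cultured axolotl cells, this reporter shows both colors at G1/S and again from G2/M through mitosis. If your tissue does likewise, a color-only rule adds every G2/M nucleus to the G1/S count.

1. Examine pilot sections with DAPI, because results differ between labs. Look at early mitoses, and compare DNA content in double-positive and mVenus-only nuclei.
2. Choose the rule. If early mitoses are mCherry-only and double-positives have near-G1 DNA, score double-positives as G1/S. If the evidence is unclear, output "G1/S or G2/M." If early mitoses show both colors, or some double-positives have doubled DNA, continue below.
3. Inject 400 μM EdU in PBS intraperitoneally at 20 μl/g, and allow 20 minutes out of water under benzocaine-soaked towels. The premise is that G2/M cells have recently replicated DNA, whereas G1/S cells have not detectably started.
4. Harvest 24 hours later. G2 plus M takes about 9 hours here, so an 8-hour pulse may miss cells.
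5. Fix overnight in 4% paraformaldehyde at 4°C, incubate overnight in 30% sucrose, and cut 10 μm cryosections. Stain with Click-iT 647 and 10 μg/ml DAPI.
6. Inspect the labeling. Mitoses and most mCherry-only nuclei should carry EdU. If mitoses lack it, first try a longer pulse. If many mVenus-only nuclei carry it, cells have divided since labeling, so try a shorter pulse that still spans G2 plus M.
7. Count mitoses separately by condensed chromatin. Assign mVenus-only nuclei to G0/G1 and mCherry-only nuclei to S/G2.
8. Assign unlabeled double-positives to G1/S. Call labeled ones probable G2/M until doubled DNA or condensing chromatin confirms them, since they could include early S cells or labeled daughters.
9. For each animal, report the G1/S fraction as the double-positive fraction multiplied by the unlabeled share of that class.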